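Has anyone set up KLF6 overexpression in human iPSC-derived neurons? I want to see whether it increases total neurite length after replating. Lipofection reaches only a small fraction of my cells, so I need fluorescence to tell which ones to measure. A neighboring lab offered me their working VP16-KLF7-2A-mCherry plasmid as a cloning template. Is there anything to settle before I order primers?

Measurements like yours come from tracing marker-positive cells on the assumption that they contain fully active KLF6. Your template puts that assumption at risk. In KLF6-2A-mCherry form, well over half of the growth benefit can disappear, even though the closely related VP16-KLF7 performs well there. Nobody has established why.

Design your primers to include the KLF6 stop codon, leave out VP16 and any tag, and clone into a CMV vector. Label the cells by mixing in a second plasmid encoding EGFP. A 500 ng transfection would contain 100 ng of EGFP plasmid and 400 ng of KLF6 plasmid, or 400 ng of the matching EBFP plasmid for controls.

Co-delivered plasmids usually enter the same cells, but confirm this with a KLF6 antibody and change the ratio if necessary. Two to three days later, measure βIII-tubulin-stained neurites in 200 or more green neurons per group. Compare means from at least three independent differentiations.

This caution comes from sparse rat evidence and may not carry over to human cells. You can check by testing both designs: (linked − control)/(untagged − control), calculated from mean lengths, should be close to one before you trust the linked version.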